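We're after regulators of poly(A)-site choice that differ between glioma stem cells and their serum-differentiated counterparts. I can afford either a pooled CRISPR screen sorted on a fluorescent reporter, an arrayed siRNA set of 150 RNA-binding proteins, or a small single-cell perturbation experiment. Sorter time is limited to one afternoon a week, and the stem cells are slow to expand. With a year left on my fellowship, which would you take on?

I'd take the arrayed siRNA set. It needs few cells and no sorter, and leaves time to validate. A pooled screen would strain both expansion and sorting, while a small single-cell experiment gives sparse poly(A)-site counts.

Spend six weeks optimising reverse transfection in both states, growing the stem cells on laminin, with NUDT21 as your positive control. Start around 5,000 cells per well in 96-well plates with 20 nM pooled siRNA. Screen in triplicate, reading distal versus total transcript by qPCR for three state-dependent genes at 72 to 96 hours.

Confirm state-specific hits with individual siRNAs and 3′-end sequencing, checking SOX2 and cell number, since differentiation or arrest also shifts site choice. If knockdown stays below about 70%, switch to arrayed lentiviral CRISPRi on your best 30 candidates.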